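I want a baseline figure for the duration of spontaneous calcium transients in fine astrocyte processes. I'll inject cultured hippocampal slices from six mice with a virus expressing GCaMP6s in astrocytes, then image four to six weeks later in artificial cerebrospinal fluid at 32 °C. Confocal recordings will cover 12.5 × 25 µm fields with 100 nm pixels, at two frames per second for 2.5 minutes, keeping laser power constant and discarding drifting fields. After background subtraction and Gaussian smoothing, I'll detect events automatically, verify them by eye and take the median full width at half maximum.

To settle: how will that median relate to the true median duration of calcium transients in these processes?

What I would be timing is fluorescence, so I need to ask what each step does between the calcium and that trace.

GCaMP6s binds calcium as well as reporting it. After weeks of expression in a tiny process, it can buffer the signal, lowering peaks and prolonging tails. It also lets go slowly, with a decay half-time of very roughly 0.5–1 second or more. A 200 ms calcium pulse could therefore appear about a second wide. That would matter little if nearly all events lasted five seconds, but fine processes also produce subsecond signals.

The scanner then samples every 500 ms. The slow indicator helps by holding some brief events long enough to be seen, but these are dim and occupy only one or two frames. My 100 nm pixels collect few photons each, Gaussian smoothing dilutes small peaks, and both thresholding and checking by eye favour large, sustained events. These losses remove mainly the short end of the distribution. If half the events were lost from that end, my median would be the true 75th percentile before any broadening. Substantial loss is likely here, and the surviving events would not reveal it.

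The preparation has side effects too. Virus and prolonged culture can make astrocytes reactive, 32 °C slows calcium clearance somewhat, and even constant illumination can provoke activity or bleach the sensor. I expect these to be smaller or less consistent effects, mostly limiting extrapolation to the living brain. Background subtraction and rejecting drift should barely change widths.

I therefore expect the median to overestimate the true duration, possibly severalfold, although these recordings cannot supply a correction factor. I would report it as the median width of GCaMP6s events detectable at 2 Hz. For a truer baseline, I would use a faster, membrane-targeted indicator at roughly 10–30 Hz or with line scans, then downsample those recordings to see how many events vanish and how far the median shifts.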